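Warmed to 37°C, a solution of Triton X-114 separates into watery and detergent-rich phases. Proteins with lipid anchors should enter the detergent. When they clump, however, some remain in the water and seem to lack anchors, probably because the lipid is enclosed within the clump.

Nickel columns also depend on a small handle, a histidine tag. Proteins carrying positively charged peptides can flow past the nickel despite having the tag, possibly because it is covered. Both procedures overlook molecules whose handle is out of reach.

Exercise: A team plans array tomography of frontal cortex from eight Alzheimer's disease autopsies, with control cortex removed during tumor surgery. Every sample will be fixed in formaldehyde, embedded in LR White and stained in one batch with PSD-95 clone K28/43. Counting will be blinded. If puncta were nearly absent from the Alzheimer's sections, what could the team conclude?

Solution: Groups with different pasts are being measured through one handle, so a difference in its availability will read as a difference in amount. The epitope replaces the anchor or tag, and the antibody replaces the detergent or nickel. K28/43 yields almost no specific labeling in autopsy cortex, although it works on identically processed surgical tissue. Its epitope may be masked or altered after death, but this is unproven. The result would be expected without any disease, and cannot establish synapse loss.

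The two protein preparations can be helped by chemical treatment. Here, try sibling clones before altering the preparation. Screen K28/77 first, with K28/74 and K28/37, on serial 70 nm sections from several study donors, checking for puncta that span two sections beside synapsin. Apply one working clone to everyone and repeat any deficit with a second. Include unaffected autopsy controls, since these clones are not known to restore surgical densities.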